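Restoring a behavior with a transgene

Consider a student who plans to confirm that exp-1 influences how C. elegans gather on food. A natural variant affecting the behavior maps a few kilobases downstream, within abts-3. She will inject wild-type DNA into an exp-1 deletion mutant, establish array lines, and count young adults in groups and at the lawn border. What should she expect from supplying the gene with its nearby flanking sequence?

Most people would try a compact construct, then one fosmid. Here, a compact GFP fusion lacking the mapped interval fails, and neither WRM0620bF02 nor WRM066cE09 rescues effectively alone, inviting rejection of the correct gene. Together, these fosmids span 70 kb and consistently rescue both behaviors. The pair adds DNA dose and neighboring genes as well as length, so its success belongs to the complete mixture. The student should therefore co-inject both at 10 ng/µL each, with 4.5 ng/µL Pelt-2::GFP, and match the dose in any later comparison with a single clone.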